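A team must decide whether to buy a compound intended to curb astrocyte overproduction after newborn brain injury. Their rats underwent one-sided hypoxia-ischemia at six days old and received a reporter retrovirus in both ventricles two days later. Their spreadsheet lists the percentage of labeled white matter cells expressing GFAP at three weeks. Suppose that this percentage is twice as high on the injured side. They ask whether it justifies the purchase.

**1. Does the doubled percentage establish overproduction?**

No. Expect fewer labeled cells on the injured side, probably because the insult killed infectable progenitors before injection, even though rare stem cells expand.

**2. What should the team calculate?**

They should measure R, the injured labeled total divided by the contralateral total, in that white matter at three weeks. The astrocyte count ratio is 2 × R.

**3. How does this guide the purchase?**

Labeled astrocytes increased only if R exceeds 0.5. Evidence on the deficit's size is thin, so they should count their own slides before buying.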